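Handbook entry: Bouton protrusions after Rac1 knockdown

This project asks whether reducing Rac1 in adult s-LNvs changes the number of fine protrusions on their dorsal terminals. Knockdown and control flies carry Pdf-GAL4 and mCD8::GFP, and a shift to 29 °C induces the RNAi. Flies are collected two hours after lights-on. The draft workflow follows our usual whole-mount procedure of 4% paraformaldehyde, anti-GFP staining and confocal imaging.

The paraformaldehyde step would remove the structures being counted. Thin filopodia on s-LNv boutons are lost on fixation even when the arbor keeps its shape, so use unfixed brains.

1. Give controls the same temperature shift and reporter dose, because both warmth and membrane GFP may alter remodelling.
2. Alternate genotypes within a narrow window over several mornings, because these terminals change with circadian time.
3. Dissect singly in physiological saline, without fixative or detergent. Avoid tugging the dorsal surface, where the terminals lie.
4. Attach the brain to poly-lysine glass in saline, posterior side towards the objective. Use coverslip spacers to prevent crushing.
5. Capture native GFP with quick, low-power stacks to limit blur and light damage. Start with a 15-minute limit from dissection, shortening it if pilot stacks show earlier beading, swelling or drifting counts.
6. Score filopodia per bouton and per terminal blind. Use brains as replicates, since boutons within one are not independent.
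7. Plot counts against delay and brightness, since either could mimic a knockdown effect.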